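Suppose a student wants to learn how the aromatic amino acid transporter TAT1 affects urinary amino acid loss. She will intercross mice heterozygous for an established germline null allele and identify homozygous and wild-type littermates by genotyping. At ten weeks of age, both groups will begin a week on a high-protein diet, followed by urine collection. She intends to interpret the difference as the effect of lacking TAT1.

**1. When can a kidney knockout still contain much of the targeted transporter?**

This can happen when deletion is induced in an animal whose kidneys already make the protein. LAT4 behaves this way: two weeks into doxycycline induction, its mRNA is almost absent while roughly two thirds of the cortical protein persists. Such mice need a booster on days 28–30 and study at five weeks, with protein loss confirmed in cortex.

**2. Does that concern affect her schedule?**

It does not. Her homozygotes inherit a null allele from each parent, so their kidneys have never made functional TAT1. There is no induction date to count from and no earlier supply of transporter to lose. Routine genotyping of this established line tells her which mice lack it.

**3. How should she run and interpret the experiment?**

She should collect urine after the week of dietary adaptation, measure the amino acid panel and compare nulls with wild-type littermates on the same diet. She can read the differences as the effects of lifelong TAT1 loss, just as she planned.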